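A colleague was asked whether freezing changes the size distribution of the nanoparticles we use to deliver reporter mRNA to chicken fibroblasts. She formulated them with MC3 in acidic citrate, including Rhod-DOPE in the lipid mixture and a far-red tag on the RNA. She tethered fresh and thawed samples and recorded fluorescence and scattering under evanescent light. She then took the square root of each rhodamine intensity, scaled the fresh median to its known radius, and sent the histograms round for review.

Taking the square root of brightness is the customary way to size a membrane-labelled vesicle, but it requires the dye to scale with area, and premixed Rhod-DOPE in MC3 particles generally scales with volume. The negative dye is probably swept into the core with RNA by the positively charged lipid during formulation. Her conversion would turn a true doubling of radius into a 2.8-fold increase, exaggerating both the spread and any growth on thawing.

I recommend the following revision, performed separately for fresh and thawed material.

First, obtain radii without fluorescence. Collect scattering across 0–30% iodixanol, reference it to silica beads of known size, and solve for radius and refractive index using Rayleigh–Gans–Debye theory. Keep only good fits in the range where scattering still climbs with radius.

Second, compensate scattering and fluorescence for the fading of the field above the glass. The fluorescence divisor is exp(−z/d) averaged over the particle, where z is height and d is the intensity decay length. Treat spots lacking RNA as a separate population.

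Third, and most importantly, determine the slope b of log rhodamine on log radius. If it is near 3, replace the square root with a cube root. In general, relative radius equals relative brightness raised to 1/b.

Fourth, find the corresponding RNA slope a. The RNA/rhodamine ratio shifts by (r₂/r₁)^(a−b) between sizes and should be nearly level. A slight fall in intensity/r³ with size deserves little weight, since radius errors alone can create it.

Finally, verify that log rhodamine against log RNA has a slope near 1, as uniform loading predicts, where a surface label would give 2/3. A batch carrying fluorescent PEG-lipid should show a radius exponent near 2.

Core localization remains an inference from a narrow set of formulations, and she should not presume that the fresh calibration survives freezing.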